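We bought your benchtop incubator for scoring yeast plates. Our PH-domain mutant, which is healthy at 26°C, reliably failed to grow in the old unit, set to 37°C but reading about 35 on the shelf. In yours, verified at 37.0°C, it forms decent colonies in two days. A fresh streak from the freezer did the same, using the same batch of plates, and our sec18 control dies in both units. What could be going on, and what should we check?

My best bet is that both readings are right, and your mutant fails at 35°C but grows at 37°C. Some PH-domain mutants of Boi1 behave this way, possibly because heat raises the membrane lipid PI(4,5)P2 enough to support a weakened domain. That may not hold for your protein, so test it by setting the new unit to a verified 35°C. The sec18 control can't settle this, because the usual allele dies well below 37°C. The fresh streak and shared plate batch make suppressors and media unlikely.

If the mutant grows at 35°C too, these are the causes I'd consider, in order:

1. The old unit overshoots, has a hot spot or was measured with an inaccurate thermometer. A shelf near the heater can warm plates directly, and a single reading misses the peaks. Log both units overnight with the same calibrated probe, set in a dummy agar plate where your plates normally sit. If the old one runs hotter, use its real temperature as your guide.
2. Plates warm more slowly in the new unit. A stack of cool plates can take hours to equilibrate, giving cells a head start, though this alone rarely produces full colonies. Prewarm them and use a single layer.
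3. Humidity differs. Drying in the old unit could stress a marginal mutant, while drying in the new one could concentrate the medium and help an osmotically rescued mutant. Compare plate weight loss over two days, and use loosely closed boxes with a damp towel if it differs.

For each test, spot tenfold dilutions of the mutant, its parent and sec18 on prewarmed plates. Put boxed and open plates in each unit, keep one at 26°C, and score at two and three days. If boxing removes the difference and the agar temperatures match, suspect drying.

If the mutant fails at 35°C and grows at 37°C in the same unit, do your scoring and selections at 35°C. Include an empty-vector control in selections, since upward drift could mimic suppression. Otherwise, try 33, 38 and 39°C, and adopt the lowest temperature at which the mutant fails and the parent still grows well. If there is no clean window, try 37°C with 2 to 3% formamide, checking the parent alongside, or move to a tighter allele.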